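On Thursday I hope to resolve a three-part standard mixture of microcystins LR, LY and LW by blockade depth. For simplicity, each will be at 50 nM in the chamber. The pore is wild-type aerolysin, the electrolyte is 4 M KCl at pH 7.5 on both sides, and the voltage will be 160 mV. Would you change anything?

Cut MC-LY and MC-LW to no more than 25 nM each. At 50 nM, either one produces two-level blockades that obscure its identity and often leave the pore blocked. MC-LR works at 50 nM, and 160 mV suits these three congeners.

Those loadings apply to individual congeners, so examine the mixture's raw trace before collecting histograms or adding any stock. If blockades still have two levels, dilute and record again without changing salt or voltage. Use the weaker mixture if the proportion of stepped or uncleared events goes down.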